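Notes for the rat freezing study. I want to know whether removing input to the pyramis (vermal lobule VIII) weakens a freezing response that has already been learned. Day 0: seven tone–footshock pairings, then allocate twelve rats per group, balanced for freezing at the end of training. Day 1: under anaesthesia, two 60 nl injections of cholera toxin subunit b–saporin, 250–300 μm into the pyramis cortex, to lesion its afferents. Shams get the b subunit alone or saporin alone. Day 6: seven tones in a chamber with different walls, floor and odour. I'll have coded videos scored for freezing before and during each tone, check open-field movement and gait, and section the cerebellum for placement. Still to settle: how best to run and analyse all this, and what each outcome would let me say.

Run as planned. Less tone-evoked freezing than in shams, with normal movement and gait, would indicate that neurones supplying the pyramis help retain or express learned freezing. Similar freezing would argue against a large contribution, provided the sections confirm afferent loss. Reduced freezing alongside hyperactivity or ataxia would be ambiguous.

Training precedes surgery and the groups start balanced, so initial learning cannot explain a difference. The changed chamber limits contextual freezing.

Could the conjugate travel back and kill the periaqueductal grey neurones that drive freezing? Many would need terminals at the injection site, but their influence on this cortex is relayed through precerebellar nuclei such as the inferior olive. The conjugate kills the neurones that take it up and does not meaningfully cross synapses, while 120 nl in superficial cortex will not spread to the midbrain. No extra control is needed.

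Analyse percentage freezing by group and tone, with rat as a random effect, and report pre-tone freezing alongside. Show both sham types before pooling, and decide placement exclusions blind.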